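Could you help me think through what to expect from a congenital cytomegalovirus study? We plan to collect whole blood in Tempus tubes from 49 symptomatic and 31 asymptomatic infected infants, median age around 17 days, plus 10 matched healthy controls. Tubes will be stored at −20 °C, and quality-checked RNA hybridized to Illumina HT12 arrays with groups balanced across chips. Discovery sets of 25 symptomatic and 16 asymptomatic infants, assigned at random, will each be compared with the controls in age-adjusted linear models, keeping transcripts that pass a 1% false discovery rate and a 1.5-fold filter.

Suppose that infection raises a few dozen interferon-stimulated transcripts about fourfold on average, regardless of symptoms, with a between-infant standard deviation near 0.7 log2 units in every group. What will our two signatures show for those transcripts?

Blood expression profiling was developed largely on adults and relies on intact RNA and target signals above background. Newborn blood has abundant globin RNA and rapidly changing cell proportions. However, Tempus tubes stabilize RNA on collection, globin mainly obscures faint transcripts, and induced interferon transcripts are generally easy to detect. Matching and age adjustment address the developmental changes.

Small discovery sets could also be unrepresentative, but the stated spread limits this. A fourfold rise is 2 log2 units, while the standard error against ten controls is about 0.26 for 25 infants and 0.28 for 16. Falling below the 1.5-fold filter, or 0.58 units, would require a sampling error of about five standard errors, which random assignment is very unlikely to produce. Expected t statistics of roughly 7 to 7.6 will usually survive a 1% false discovery rate across the array.

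Both signatures should therefore contain most or nearly all of these transcripts, raised about fourfold, with extensive overlap. A few may miss the significance cutoff, more often in the smaller asymptomatic set, without implying a biological difference. These transcripts will mark infection but will not distinguish symptomatic from asymptomatic infants.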